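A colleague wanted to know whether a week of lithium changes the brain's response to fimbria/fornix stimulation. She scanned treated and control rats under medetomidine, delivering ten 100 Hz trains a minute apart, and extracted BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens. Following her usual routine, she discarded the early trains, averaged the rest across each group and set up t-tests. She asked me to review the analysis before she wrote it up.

The discarded first train is needed to sort the sessions. In about half of rats, it leaves the hippocampal signal elevated long after stimulation, probably through afterdischarges. Those rats also have larger late hippocampal responses and sometimes weaker prefrontal ones, so an uneven share between groups could imitate or hide a lithium effect.

I recommend this revision:

1. Normalize hippocampal traces to their initial baseline, without filtering out sustained elevations.
2. With treatment concealed, label each first response brief or prolonged, cutting between the two clusters of recovery times. Use that label for every region. If there is only one pattern, do not split.
3. Calculate 100 × (signal / baseline − 1) against the 12 seconds before each train, and average trains five to ten per rat.
4. Compare lithium with control within each class.

Report class counts and the all-animal comparison too, because lithium might change afterdischarge probability, which could bias within-class tests. The marker is indirect and rests on small groups, so confirm it electrophysiologically if possible.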